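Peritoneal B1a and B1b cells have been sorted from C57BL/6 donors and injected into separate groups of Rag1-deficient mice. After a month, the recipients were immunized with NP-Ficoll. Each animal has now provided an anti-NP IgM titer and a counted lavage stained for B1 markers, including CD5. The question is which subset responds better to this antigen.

Roughly, titer = pA + qB, where A and B are the B1a and B1b cells present, and p and q are their outputs per cell. Comparing groups assumes that B stays near zero in B1a recipients. Yet CD5 loss or contaminant outgrowth can raise B until titers match, even when q far exceeds p. Dividing by A + B merely averages the outputs.

So calculate A and B for every mouse (live lavage cells × subset fraction of live cells), and plot titer against each, examining trends within groups. Evidence for this drift is thin and varies between laboratories, so check your own counts.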